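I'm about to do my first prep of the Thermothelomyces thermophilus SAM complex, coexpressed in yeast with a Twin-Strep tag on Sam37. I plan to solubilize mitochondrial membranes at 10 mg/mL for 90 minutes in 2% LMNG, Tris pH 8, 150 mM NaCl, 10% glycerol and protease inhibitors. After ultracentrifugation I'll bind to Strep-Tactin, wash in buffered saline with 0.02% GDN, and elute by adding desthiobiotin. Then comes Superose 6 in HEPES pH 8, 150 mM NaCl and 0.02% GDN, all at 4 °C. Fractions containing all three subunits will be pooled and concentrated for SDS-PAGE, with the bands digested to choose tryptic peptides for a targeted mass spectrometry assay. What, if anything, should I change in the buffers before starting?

This prep ends as denatured bands for tryptic digestion, so it has to deliver enough identifiable Sam50, Sam35 and Sam37. With the tag on Sam37, the other two must stay attached through purification, but activity and structural homogeneity are unnecessary. Mild detergents, moderate salt, pH 8 and cold handling all look suitable as written.

If a carefully run prep nevertheless failed, the likeliest picture would be plenty of Sam37 with little Sam50, because detergent had stripped lipids and loosened the assembly. The 2% LMNG sounds high, but against 10 mg/mL of membrane protein it is only about two to one by mass, an ordinary extraction ratio. Exposure is limited, GDN is gentle, and subunits from a thermophile should hold together well at 4 °C. Even partial dissociation would probably leave enough for digestion, so I see no reason to add lipid or reduce detergent.

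The 0.02% GDN is several times its critical micelle concentration and should keep the barrel soluble. Since desthiobiotin is added to the wash buffer, detergent remains present during elution. Incomplete exchange of LMNG might matter for imaging, but here electrophoresis and gel washing will remove most detergent before the mass spectrometer. Dropping glycerol and switching from Tris to HEPES at the same pH should likewise be harmless.

Biotinylated yeast proteins may bind the resin, and host SAM subunits could mix with the expressed ones. Size exclusion and the gel will remove much of that background, and sequence differences will distinguish the rest when peptides are assigned. Free biotin from the medium should largely be gone after membrane isolation. Proteolysis is a modest risk, but the inhibitors cover the crude stage, when proteases are most abundant.

I would change nothing in the buffers and run the prep as planned. The only precaution I would take is saving small samples of the pellet, flow-through and eluate, so that any poor yield can be traced. I am fairly confident this will give usable bands for all three subunits.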